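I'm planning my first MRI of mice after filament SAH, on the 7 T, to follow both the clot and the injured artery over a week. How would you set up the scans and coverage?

I'd build the protocol around 3D gradient echo for clot, time-of-flight angiography for the artery and T2 for brain injury. Scan at baseline and days 1, 3 and 7, adding a scan within hours if the mice tolerate it, because subarachnoid blood clears quickly.

Reasonable starting settings are:

- For clot, use multi-echo gradient echo at 100 to 125 µm isotropic, TR 50 ms, TE 3 to 20 ms and flip 15°. Save phase for susceptibility mapping.
- For angiography, use flow-compensated 3D TOF at 80 to 100 µm, TR 20 to 30 ms, minimum TE and flip 25 to 30°.
- For edema and ventricles, use T2 RARE with TR 3000 ms, effective TE 40 ms and 0.5 mm slices.

Cover olfactory bulbs to cisterna magna, including the skull base. Run the TOF slab from below the carotid canal through the circle of Willis, perpendicular to carotid inflow. The puncture site varies, but in C57Bl/6 it often seems to lie where the ICA bends just inside the skull, so look along the whole intracranial ICA for narrowing or a pseudoaneurysm. Keep sessions under an hour, with temperature and isoflurane consistent, as both alter vessel caliber.

Pilot one operated mouse to check ventral signal, since dorsal surface coils lose sensitivity there, and avoid metal clips. Clot blooming and slow flow can both mimic narrowing, so check the source images and shortest echo. You won't resolve the puncture itself, so finish with histology, leaving the vessels attached and cutting the ICA flush with the canal. If wall leakage matters, add T1 before and after gadolinium.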